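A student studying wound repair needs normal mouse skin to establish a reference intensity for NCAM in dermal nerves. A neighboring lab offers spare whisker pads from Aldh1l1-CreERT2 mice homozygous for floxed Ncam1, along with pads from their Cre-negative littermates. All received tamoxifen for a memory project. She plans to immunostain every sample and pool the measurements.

**Can all these samples count as normal skin?**

She cannot assume so. Although sold as an astrocyte tool, this driver can lower a floxed protein in tongue nerves, where S100-positive Schwann cells contain Aldh1l1. Nonmyelinating Schwann cells make NCAM, so pooling could drag her reference down. She should build it from the Cre-negative animals.

**How could she find out whether skin is affected?**

The evidence is limited to one protein in tongue, so skin needs its own test. She should co-stain the pads for Aldh1l1 and S100, trace nerves without viewing NCAM, and measure background-subtracted NCAM in the glial area. She then compares genotypes using one mean per mouse. If reporter mice are available, counting labeled SOX10-positive cells tests transgene activity directly.

**Would persistent staining show that Schwann cells were spared?**

It would not. Axons also carry NCAM, some glia may escape deletion, and existing protein takes time to disappear. Even with unchanged intensity, she should verify induction in brain and test nerve DNA for the recombined allele.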